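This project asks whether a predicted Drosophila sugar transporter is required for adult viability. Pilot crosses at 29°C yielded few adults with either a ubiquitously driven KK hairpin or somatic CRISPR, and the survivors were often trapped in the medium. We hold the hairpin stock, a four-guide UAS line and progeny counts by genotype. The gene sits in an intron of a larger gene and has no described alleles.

Such counts can arise from loss of the transporter or from separate artifacts, such as hairpin toxicity and cutting that disturbs the host gene. Agreement on general sickness cannot distinguish these explanations, so the primary analysis will use germline nulls.

We will sequence two independent frameshifting deletions of essential coding sequence and check that the host gene is undisturbed. Trans-heterozygotes will be scored at 29°C, in vials inverted before eclosion, against Mendelian expectations and control crosses. A matching defect will support a requirement, and we will attempt rescue.

If nulls are normal, each reagent will be retested in both backgrounds. With knockdown and sibling counts a and b in nulls, and c and d in wild type, the odds ratio is OR = ad/bc. Its 95% interval is exp[ln(OR) ± 1.96√(1/a + 1/b + 1/c + 1/d)], with exact methods substituted for sparse counts. An interval above one indicates protection, consistent with compensation. Lethality persisting in nulls indicates an artifact of that reagent alone. Until these tests are complete, we will describe the requirement as unconfirmed.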